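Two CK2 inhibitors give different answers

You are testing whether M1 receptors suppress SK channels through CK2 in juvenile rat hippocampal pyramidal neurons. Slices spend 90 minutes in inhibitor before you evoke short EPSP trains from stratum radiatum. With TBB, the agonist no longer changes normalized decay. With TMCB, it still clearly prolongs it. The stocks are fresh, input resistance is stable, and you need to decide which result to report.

Likely cause: Both compounds slow decay unaided, TBB more strongly. An EPSP already stretched by TBB may barely respond to agonist even though SK inhibition is intact. Normalizing erases the shifted baseline, and input resistance does not reveal it.

Check: Experience varies among labs, so confirm this on your rig. Replot baseline decay in milliseconds for every group. Apply TBB to fresh cells for 20–30 minutes, with and without prior apamin. Slowing that persists in apamin is SK-independent and leaves your apparent block unproven.

Remedy: Switch the readout to SK current.

1. Pretreat for at least an hour with vehicle, either CK2 inhibitor at 10 μM, or the PKC inhibitor Go6976 at 100 nM.
2. Voltage-clamp through gramicidin perforations (80 μg/ml) in 1 μM TTX and 10 μM XE-991.
3. Measure tails at −50 mV after 100 ms at +10 mV, before agonist, during agonist and in 100 nM apamin.
4. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) against vehicle, using confidence intervals.

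A shift toward 1 implicates that kinase. An unchanged F argues against a requirement, although partial or spine-specific roles remain possible.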